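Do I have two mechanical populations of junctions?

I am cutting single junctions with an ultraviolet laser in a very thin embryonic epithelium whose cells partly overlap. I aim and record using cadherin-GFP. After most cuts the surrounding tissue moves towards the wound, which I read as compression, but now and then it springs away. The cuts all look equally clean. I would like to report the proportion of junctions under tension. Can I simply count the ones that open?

Your only label is cadherin, so you cannot see what lay under each cut. In thin, overlapping cells, nuclei often sit beneath junctions, and hitting one is associated with outward movement that mimics tension. That correlation comes from the Drosophila amnioserosa, so test it in your tissue.

Add histone-RFP, take a stack just before firing, and deliberately cut over and away from nuclei, including those of neighbours. Reimage, score nuclear hits blind to movement, and tabulate hits against direction. Consider tension only if opening persists with nuclei spared. Meanwhile, report your outward cases as unexplained and possibly artefactual.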